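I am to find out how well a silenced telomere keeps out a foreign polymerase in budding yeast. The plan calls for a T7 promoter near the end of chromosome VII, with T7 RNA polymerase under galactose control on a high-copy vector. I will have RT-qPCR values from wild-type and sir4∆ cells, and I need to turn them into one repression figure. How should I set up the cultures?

The natural first try is to keep everything in galactose and harvest whenever convenient. At HMR, though, that makes a strong block look weak: roughly 2.5-fold repression, against roughly 200-fold two hours after induction. The reason is unknown, and the gap isn't established at telomeres, so I need to test mine.

I'll grow both strains selectively in 2% raffinose to an OD600 near 0.7, save uninduced cells, and add prewarmed galactose to 2%. I'll hold the density with galactose medium and harvest at two hours, checking that the sir4∆ signal is strong by then. I also want polymerase-free controls for background RNA and an immunoblot for equal induction.

From random-primed total RNA, I'll normalize the reporter to ACT1 and divide mutant by wild type. An undetectable wild-type signal gives me a lower bound.

The same pair will also grow continuously in galactose, for harvest at matching density. If the ratios agree, I can take the convenient route. If the early one is much larger, I'll use timed induction and always quote the time.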